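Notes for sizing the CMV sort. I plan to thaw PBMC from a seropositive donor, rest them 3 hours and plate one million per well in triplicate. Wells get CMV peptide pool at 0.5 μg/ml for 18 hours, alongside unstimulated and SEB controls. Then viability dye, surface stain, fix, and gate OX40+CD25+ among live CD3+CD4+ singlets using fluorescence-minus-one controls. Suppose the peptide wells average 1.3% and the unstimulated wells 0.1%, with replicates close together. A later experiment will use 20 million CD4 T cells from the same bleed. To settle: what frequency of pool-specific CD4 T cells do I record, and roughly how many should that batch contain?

The starting figure is the difference between stimulated and unstimulated wells: 1.3% minus 0.1%, or 1.2% of CD4 T cells. The signal is thirteen times background, and a response of this size is plausible in a CMV-seropositive donor.

The main question is whether true responders induce OX40 and CD25 on their neighbours. Subtraction would not remove this, because the unstimulated wells lack the cytokines released in response to peptide. To halve the estimate, however, each specific cell would have to recruit one bystander fully into the double-positive gate. Cytokines can raise CD25, but strong joint expression with OX40 on conventional CD4 cells within 18 hours depends largely on T cell receptor engagement. Regulatory T cells are the likeliest exception, since they already carry CD25 and respond readily to IL-2. They could contribute a minority of events, which would matter for a pure helper preparation but is unlikely to change the scale of a total CD4 sort. Bystander activation therefore does not justify a correction factor here.

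The other question is whether the frequency transfers to the later batch. Cells from the same bleed, thawed, rested and stimulated in the same way, should behave similarly. The denominator also matches, provided that the 20 million are viable CD4 T cells rather than total PBMC. If CD4 cells are purified beforehand, antigen-presenting cells should be added back to reproduce the original conditions.

The frequency to record is about 1.2% of live CD4 T cells, described as background-subtracted, CMV pool-reactive OX40+CD25+ cells. The batch should contain 0.012 × 20 million, or roughly 240,000 such cells. The sort gate would show about 260,000 events, including about 20,000 background events, and the number collected will be lower after ordinary culture, staining and sorting losses.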